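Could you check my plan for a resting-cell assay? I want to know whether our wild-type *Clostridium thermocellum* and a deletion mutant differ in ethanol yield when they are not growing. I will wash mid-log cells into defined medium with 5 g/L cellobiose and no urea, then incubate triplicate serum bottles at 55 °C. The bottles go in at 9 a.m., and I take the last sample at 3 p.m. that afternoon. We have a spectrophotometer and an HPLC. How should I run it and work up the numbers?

Go ahead with the urea-free medium. Nitrogen omission becomes a problem when this organism has to keep fermenting beyond about 24 hours, because activity then fades with much of the sugar unused, possibly for lack of ammonium to activate glycolytic enzymes. Such runs call for keeping the urea and limiting sulfur. Yours ends after six hours, well before that stall. Sulfur limitation would only make you wait through a doubling before you could start measuring.

1. Harvest both strains at the same growth stage, and wash them anaerobically in urea-free medium. Check that the recipe contains no ammonium salts or yeast extract.
2. Resuspend them at matching densities in warm, reduced assay medium, with sulfate and cysteine at their normal levels.
3. For each strain, add bottles without cellobiose to measure products from stored glycogen. Include a complete-medium bottle to show that the washed cells can still grow.
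4. Sample at the start and every hour. Read the OD600, and measure cellobiose, glucose, ethanol, acetate and lactate.
5. Confirm that the OD is steady. If carried-over nitrogen allows an early rise, begin your calculations where it ends.
6. Calculate fermented cellobiose as moles consumed minus half the moles of glucose released. Sugar that was merely split and returned to the medium has not been fermented.
7. Divide moles of ethanol formed by moles of cellobiose fermented to obtain the yield. For a specific rate, divide ethanol formed per liter by both biomass concentration and elapsed hours.
8. Work out each bottle separately, then compare the strain means and their uncertainty over the same intervals, since activity can decline at 55 °C.

Describe the results as yields of nitrogen-deprived cells in a six-hour assay. That answers your question about the deletion without any change to your medium.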